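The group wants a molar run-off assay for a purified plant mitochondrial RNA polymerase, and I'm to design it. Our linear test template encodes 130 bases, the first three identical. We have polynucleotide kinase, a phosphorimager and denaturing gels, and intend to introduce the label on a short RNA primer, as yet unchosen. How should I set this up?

Whatever I choose will have only a few bases with which to hold a monotonous stretch of template. In that position, the best-looking match may not be the one an enzyme extends, and unproductive primers lower the count. Picking mine on paper could make this polymerase seem feebler than it is.

My lead is the human light-strand promoter. There the 5′-phosphorylated +1 to +3 homopolymer works well, the dinucleotide slips or forms a dead end, and the anchored-looking +2 to +4 trimer primes poorly. The cause is unknown, so a plant enzyme may differ.

I'll label all three, with +1 to +3 as my favourite. Each gets the repeated nucleotide alone to expose ladders, the +4 nucleotide alone to see what it adds, and all four NTPs. I'll keep the one that gives strong 130-base run-off without slipping, and titrate it until yield plateaus.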